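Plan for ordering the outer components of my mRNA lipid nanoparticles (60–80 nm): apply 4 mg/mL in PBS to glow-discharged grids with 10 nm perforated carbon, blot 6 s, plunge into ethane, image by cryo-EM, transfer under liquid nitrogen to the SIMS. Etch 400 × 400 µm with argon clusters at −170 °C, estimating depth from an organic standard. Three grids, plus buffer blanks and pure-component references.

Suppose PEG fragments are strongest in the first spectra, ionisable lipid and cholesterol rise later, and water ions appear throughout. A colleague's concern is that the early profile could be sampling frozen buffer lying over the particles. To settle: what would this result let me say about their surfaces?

The telling detail is that PEG is strongest in the very first spectra. Argon-cluster SIMS samples roughly the top few nanometres, so a substantial cover of frozen buffer would initially give water and salt ions, like the blanks, with PEG rising only after etching. That delay is absent.

This fits the preparation. A 6 s blot typically leaves a film roughly comparable in thickness to these particles, putting their tops near the surface, and the cryo-EM images will show whether the ice is thin. Water ions throughout are expected, because ice fills the gaps between particles and PEG is hydrated. Any thin covering would delay all the particle markers together, and uneven coverage would blur the transitions, but neither would move PEG ahead of the other components.

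Overlying buffer therefore does not change the reading. Reproduced across the three grids, the result supports a PEG-rich outer surface, with ionisable lipid and cholesterol enriched beneath it. Report this as an average order over many particles, with approximate depths from the organic standard.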